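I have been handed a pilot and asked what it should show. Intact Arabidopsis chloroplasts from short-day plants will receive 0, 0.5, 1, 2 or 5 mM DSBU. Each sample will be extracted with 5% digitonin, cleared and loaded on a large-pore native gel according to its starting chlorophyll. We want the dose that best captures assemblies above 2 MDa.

We are varying how firmly a structure is glued together, yet observing only what can be washed out of it. More glue may preserve more complexes while releasing fewer, probably because they also stick to their neighbours.

For DSBU and digitonin, the loss wins. I expect lanes to fade as the dose climbs and to be practically blank at 5 mM. We might decide that cross-linking is useless, when extraction is what failed. Switching to dodecyl maltoside would restore little above 2 MDa.

I will propose the same series extracted in 1% SDS for 20 minutes at room temperature, leaving the links to maintain the assemblies. The gel needs 0.1% SDS in its cathode buffer and no Coomassie anywhere. Then I expect defined high-mass bands at 1–2 mM, and will take 1 mM as the working dose if MS intensity and cross-link counts in those slices agree.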